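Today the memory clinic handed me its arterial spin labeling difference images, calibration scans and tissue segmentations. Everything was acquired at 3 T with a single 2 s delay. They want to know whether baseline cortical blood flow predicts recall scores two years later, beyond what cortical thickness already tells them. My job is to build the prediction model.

Thinner cortex means more cerebrospinal fluid (CSF) per voxel, and that fluid carries label even at this delay. Ignoring it inflates gray matter signal by around 10%, so my predictor could partly encode atrophy. I will regress each difference image on gray matter, white matter and CSF fractions in 5×5 patches, then convert the gray coefficient to flow. The CSF coefficient includes arterial signal, so I cannot call it blood–CSF exchange. Since better accuracy is unproven in patients, I will check whether dropping CSF changes the predictions.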